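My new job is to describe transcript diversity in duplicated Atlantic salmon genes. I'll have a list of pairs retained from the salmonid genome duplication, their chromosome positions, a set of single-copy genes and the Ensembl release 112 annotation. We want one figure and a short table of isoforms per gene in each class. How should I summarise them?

I'll be inheriting these numbers from an automated process, so I need to know what range it can report. Wherever recording stops at a fixed value, cases just reaching it and cases far beyond it look identical.

Two duplicates could therefore seem equally diverse when one has many more isoforms. Class averages would also run low, probably narrowing any gap between duplicates and single-copy genes.

This annotation stops at ten transcripts per gene, which looks technical, though that's unproven. I'll confirm the endpoint by tabulating every gene before filtering. The figure can then be a histogram for each class, ending in a bin labelled "10 or possibly more". The table will give the percentage in that bin separately, followed by a mean that excludes those genes from every class and is labelled as covering counts of one to nine. Pairs with both copies at ten go down as unresolved.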